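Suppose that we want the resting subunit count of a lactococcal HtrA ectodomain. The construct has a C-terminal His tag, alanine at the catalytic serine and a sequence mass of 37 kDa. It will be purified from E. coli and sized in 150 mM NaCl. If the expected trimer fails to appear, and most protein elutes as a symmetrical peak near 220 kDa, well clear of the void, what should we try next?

Nonspecific aggregation comes to mind first, but a symmetrical peak well inside the column's range argues against it.

More significant is that the molecule on the column is an edited version of the one we want to describe. An edit made to remove one property need not leave the others alone. Here the edit prevents self-digestion, and in at least one Gram-positive HtrA it also turns a monomeric protein into a mostly hexameric preparation. Our six subunits might therefore be a large overcount.

It is tempting to blame captured host peptides and refold the protein to remove them. However, the cause is unresolved, and the refolded protein would still carry the mutation, so refolding cannot exclude an effect of the substitution itself.

The next step is to restore the serine, keeping the boundaries and tag, and assign the resting state from that protein. Purify it natively, keep every peak, and confirm that it is full length by SDS-PAGE and cleaves β-casein (10 µM each, 37°C). Size both proteins at 10, 50 and 200 µM. Do not hold out for a trimer, since the few Gram-positive ectodomains characterised can be purified active and run as monomers. If only the variant gives the 220 kDa peak, report that species as mutant-associated.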